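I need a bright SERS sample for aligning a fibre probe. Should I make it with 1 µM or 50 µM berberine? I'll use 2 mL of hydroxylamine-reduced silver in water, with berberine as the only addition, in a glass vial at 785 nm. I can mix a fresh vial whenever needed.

**Best answer:** Your additive also drives the formation of what you measure, and such steps often yield less when forced. Adult lung organoids pushed hardest toward the gas-exchanging cell type show strong markers, yet can be difficult to recover as live cells, for unknown reasons.

Here berberine builds the enhancing aggregates, so 50 µM would leave you aligning on a needlessly dim sample.

Choose 1 µM. The signal peaks sharply there, is several times weaker at 10–100 µM, and vanishes at 0.1 µM. Add one volume of 20 µM stock to nineteen of colloid and use it immediately. Neither a coverage calculation nor a colour change locates the peak. To confirm it, compare neighbouring doses for the strongest extinction band near 700 nm.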